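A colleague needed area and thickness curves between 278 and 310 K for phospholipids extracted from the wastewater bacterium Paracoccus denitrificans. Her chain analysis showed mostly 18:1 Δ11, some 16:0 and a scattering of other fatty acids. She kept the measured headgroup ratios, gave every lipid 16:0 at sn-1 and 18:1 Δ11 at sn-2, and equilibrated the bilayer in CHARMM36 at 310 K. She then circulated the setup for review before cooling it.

A natural extract owes its fluidity both to its proportion of kinked chains and to their variety in length and kink position. This setup changes both. It makes half the chains saturated although the extract is mostly unsaturated, and it leaves just one kind of kink. A warm run can look normal while the same bilayer orders excessively on cooling.

She should first classify all measured chains, including the minor ones, as saturated, unsaturated or cyclopropanated. She should then introduce lipids with two kinked tails until the abundance-weighted chain counts match those fractions, leaving the headgroup ratios intact. Next, she should change the unsaturated chains to 18:1 cis-Δ9. Although this departs from her analysis, the more central double bond interferes more with packing and can stand in for the diversity she removed.

Findings elsewhere are mixed, so she needs a full-composition reference for this extract. I recommend overlaying area, thickness and trans dihedral fraction against temperature for both models, with microsecond replicates at 278 K, and looking for offsets, unequal slopes or a cold-end bend.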